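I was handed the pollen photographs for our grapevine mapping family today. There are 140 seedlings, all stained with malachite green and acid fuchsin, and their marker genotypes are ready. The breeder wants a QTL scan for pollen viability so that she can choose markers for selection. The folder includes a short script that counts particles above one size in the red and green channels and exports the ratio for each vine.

My scan will map whatever makes that ratio vary. Some genotypes have small fuchsin-stained buds on their viable grains, probably extruded cytoplasm, which count in green but not red. One per four viable grains would lift 64% to 80%. If that tendency is inherited, I could map it and call it fertility. Good repeatability would not warn me.

So I need to settle the phenotype first. I'll look at images from every seedling and measure buds, aborted grains, and viable grains across the family. Then I'll give the script two minimum areas. Red goes beneath the smallest aborted grains, preserving the denominator. Green goes just beneath the viable grains of the smallest-grained seedling.

I'll recalculate 100 × summed green / summed red, aiming for 1,000 grains per vine. The gain from this filter isn't well quantified, so I'll compare old and new scores and examine overlays wherever they fall most. I'll also spot-check each genotype by hand, and count manually where buds reach grain size.

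Then I'll run the scan, distrusting any peak found only with the old scores.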